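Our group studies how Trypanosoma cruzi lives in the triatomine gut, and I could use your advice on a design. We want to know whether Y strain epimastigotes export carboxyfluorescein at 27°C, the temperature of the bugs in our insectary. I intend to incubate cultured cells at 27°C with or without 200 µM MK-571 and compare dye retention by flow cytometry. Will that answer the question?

Yes, it will. Working at 27°C causes trouble when someone simply wants to detect efflux in these cells and relies on probenecid, indomethacin or azide. Those treatments give faint shifts there, which is why such assays belong at 37°C. Your question is about export at the insect's temperature, and a measurement ten degrees higher could not answer it. Your inhibitor also suits the job. MK-571 shifts more cells at 37°C, but its effect at 27°C is already clear.

Suspend the epimastigotes in RPMI with glucose and divide them between 200 µM MK-571 and an equal volume of solvent. Add carboxyfluorescein diacetate to 5 µM and leave them for half an hour. Read a small sample from each tube to compare starting brightness, then give the rest half an hour in fresh medium without dye, maintaining the inhibitor or solvent. Use the solvent tube to place the gate, and count the extra cells that MK-571 brings into it. Resist going up to 300 µM, which is toxic over 24 hours. Keep your dose, and run the whole experiment at 27°C.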